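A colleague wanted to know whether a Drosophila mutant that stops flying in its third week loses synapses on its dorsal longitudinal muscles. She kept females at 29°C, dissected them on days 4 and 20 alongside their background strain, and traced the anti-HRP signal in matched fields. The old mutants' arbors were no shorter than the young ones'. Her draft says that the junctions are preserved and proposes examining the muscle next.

Calling these junctions preserved could dismiss a real maintenance defect. HRP shows membrane even where synapses have decayed, and such mutants often keep or extend their arbors during decline. She should repeat both ages with Synapsin and dPak co-stains, identify boutons by HRP only, and calculate 100 × positive boutons / all boutons for each marker, with thresholds set on young controls. If those percentages fall more steeply than in the background strain, as tested by a genotype-by-age interaction, she has evidence of synaptic deterioration despite the unchanged length.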